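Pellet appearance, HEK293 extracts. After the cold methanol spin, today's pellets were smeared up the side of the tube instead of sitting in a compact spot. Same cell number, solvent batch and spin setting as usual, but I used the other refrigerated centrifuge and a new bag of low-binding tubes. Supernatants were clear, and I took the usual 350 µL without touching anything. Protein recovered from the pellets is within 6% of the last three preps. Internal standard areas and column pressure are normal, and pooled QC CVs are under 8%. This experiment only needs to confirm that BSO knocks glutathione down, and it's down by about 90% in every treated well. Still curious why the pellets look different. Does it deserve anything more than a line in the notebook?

No, a line in the notebook is enough. Protein recovery, internal standards and QCs all say the extraction worked, and a 90% drop in glutathione in every treated well is far beyond anything pellet shape could explain. You have your BSO confirmation.

The smear most likely comes from one of these:

1. The other centrifuge may have a different rotor angle. When tubes sit closer to vertical, precipitate hits the outer wall and spreads along it instead of collecting near the tip.
2. The new tubes may have a different surface, which changes how well the precipitate sticks or slides down.
3. If your usual setting is in rpm, a different rotor radius gives a different force, and a weaker spin packs the pellet less tightly.

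Note the centrifuge, rotor and tube lot, and carry on. To satisfy your curiosity, split a spare extract between an old and a new tube during your next prep and spin both in the usual centrifuge. If both pellets are compact, the other centrifuge was responsible.

Should a smear ever make pipetting awkward, spin at about 16,000 × g for 10 minutes at 4 °C with the hinges facing outwards, then draw from the side opposite the hinge.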